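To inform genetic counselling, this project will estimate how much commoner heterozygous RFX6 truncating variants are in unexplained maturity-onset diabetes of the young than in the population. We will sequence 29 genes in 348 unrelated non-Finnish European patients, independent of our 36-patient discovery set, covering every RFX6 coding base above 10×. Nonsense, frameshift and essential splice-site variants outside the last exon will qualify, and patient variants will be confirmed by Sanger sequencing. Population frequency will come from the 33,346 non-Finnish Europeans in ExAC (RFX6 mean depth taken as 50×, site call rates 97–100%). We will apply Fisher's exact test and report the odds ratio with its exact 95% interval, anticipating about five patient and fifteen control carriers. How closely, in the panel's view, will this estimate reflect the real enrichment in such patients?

Five carriers among 348 patients is 1.4%, and fifteen among 33,346 controls is 0.045%, giving an odds ratio of about 32.

The main technical concern is that different capture and calling methods could miss control variants and inflate this ratio. Creating the whole enrichment would require about 480 true control carriers, with 97% overlooked. Even halving the estimate would require missing half. A mean depth of 50× and call rates of 97–100% make either implausible. Exome calling can miss some frameshifts, but a rough allowance of 10–20% for missed carriers only lowers the ratio to 26–29. Sanger confirmation removes false patient calls, while any unconfirmed false calls in ExAC would bias the ratio downwards.

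The control population could also differ in relevant ways. ExAC includes people with type 2 diabetes, which could modestly raise its carrier frequency, and regional founder variants could shift either count. Excluding Finns removes the most obvious founder problem, and the remaining effects are unlikely to approach thirtyfold unless the patient carriers prove to share one local allele.

The estimate should therefore be a fair measure of the real enrichment, limited mainly by having only five patient carriers. The independent cohort avoids inflation from discovery, and the expected result is roughly thirtyfold, with an exact 95% interval of roughly 9 to 95. That establishes strong enrichment while leaving its size uncertain by about threefold either way. For counselling, it supports RFX6 as a contributor but does not itself give a carrier's lifetime risk.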